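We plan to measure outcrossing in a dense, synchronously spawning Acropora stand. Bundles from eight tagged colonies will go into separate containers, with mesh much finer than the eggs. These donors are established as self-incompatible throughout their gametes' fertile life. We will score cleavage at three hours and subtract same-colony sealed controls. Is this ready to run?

Egg loss is the obvious worry, but the mesh is too fine to let eggs through.

More important is that a whole count will be credited to one process. That inflates the answer whenever a second process contributes unnoticed, as when drink minus urine is called retained water although some leaves in stool. In self-fertile corals, sperm from the eggs' own bundles can account for all of a low count, sometimes acting hours late, while sealed controls show nothing. Only offspring genotypes then identify the father.

This requires eggs that accept their parent's sperm at some age. These donors' eggs reject it even when old, so cleavage can be read as outcrossing. Run the plan as drafted.

1. Load each colony's bundles into its own container and sealed control.
2. Deploy the containers during spawning.
3. Count cleaved and uncleaved eggs at three hours.
4. Subtract the control percentage and report the remainder as outcrossed fertilisation.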